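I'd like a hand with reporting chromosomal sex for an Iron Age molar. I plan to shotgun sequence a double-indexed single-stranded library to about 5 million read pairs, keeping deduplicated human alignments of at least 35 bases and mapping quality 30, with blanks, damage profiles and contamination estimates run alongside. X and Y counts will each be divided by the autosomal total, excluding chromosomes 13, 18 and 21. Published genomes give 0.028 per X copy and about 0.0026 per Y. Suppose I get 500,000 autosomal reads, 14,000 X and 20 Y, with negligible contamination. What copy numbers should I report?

Your X ratio is 14,000/500,000, or 0.028, which corresponds to 1.00 copy. Your Y ratio is 20/500,000, or 0.00004, which corresponds to about 0.015 copies. At this depth, an XX individual should give about 28,000 X reads, and an XY individual about 14,000 X and 1,300 Y reads.

With ancient DNA, it is natural to ask whether sparse data could make a chromosome seem to vanish, but these counts are ample. Counting error on 14,000 reads is roughly 120, under 1%, giving an approximate 95% sampling interval of 0.98 to 1.02 X copies. An expected 1,300 Y reads would fluctuate by roughly 36, so chance cannot bring that down to 20. Even several times this scatter would leave both XX and XY far out of reach. Poor preservation also would not selectively remove one X or nearly all of the Y while sparing the autosomes.

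The 20 Y reads are compatible with the small background of mismapping seen in people without a Y. Normalizing each chromosome to the autosomes is what makes the result clear, since a simple Y-to-X comparison would have classed this person as a typical female.

Provided the blanks and damage profiles look as expected, report one X and no Y, with the counts and dosage estimates alongside. This is consistent with a 45,X karyotype, or Turner syndrome, in the sampled tooth.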